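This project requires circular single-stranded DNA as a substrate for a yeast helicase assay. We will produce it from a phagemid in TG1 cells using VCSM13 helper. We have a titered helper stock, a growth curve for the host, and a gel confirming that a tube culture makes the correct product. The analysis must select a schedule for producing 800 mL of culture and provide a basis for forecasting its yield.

We will not forecast from final volume alone. For DH12S with M13KO7, yield reflects the cells initially infected, so early infection loses most of the product and subsequent dilution can lose all of it. Evidence elsewhere is mixed, and some strains are routinely diluted successfully, so we will test our own pair.

Replicate cultures will be infected at OD600 0.1, 0.3 and 0.6. Multiplicity will stay at 5, with pfu calculated as 5 × OD600 × 8 × 10⁸ × mL. Two hours later, each will supply an undiluted and a fiftyfold diluted culture of equal volume for overnight growth with kanamycin.

Particles from 1 mL will be digested at 42 °C for one hour with 100 µg of proteinase K in 50 µL of TE plus 0.1% SDS. The outcome will be phagemid band intensity on a 0.7% agarose gel.

We will adopt the best infection density and permit dilution only if it preserves yield per milliliter. Otherwise, we will infect four 200 mL cultures directly and forecast from the volume infected.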